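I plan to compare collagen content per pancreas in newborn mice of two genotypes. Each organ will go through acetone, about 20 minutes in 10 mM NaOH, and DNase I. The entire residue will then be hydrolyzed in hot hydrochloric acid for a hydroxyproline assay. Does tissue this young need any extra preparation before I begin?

Your preparation can stay as it is. Newborn mouse pancreas does collapse under this sequence, so anyone who needs its architecture should first crosslink it for 5 minutes with 5 mM EDC in 0.1 M MES, pH 4.7. You, however, will hydrolyze the whole residue to amino acids, and a given amount of collagen yields the same hydroxyproline whatever its shape. Leave out the EDC. Process both genotypes alike, collect all the insoluble material at each solution change, and read the hydrolysates against your usual standards.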